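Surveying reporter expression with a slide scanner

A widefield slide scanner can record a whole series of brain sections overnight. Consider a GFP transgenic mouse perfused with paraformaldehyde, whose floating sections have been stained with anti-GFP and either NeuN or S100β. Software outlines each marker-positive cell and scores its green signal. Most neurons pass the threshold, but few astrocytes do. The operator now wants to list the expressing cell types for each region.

Scan heat-treated sections beside unheated neighbors before listing astrocytes as negative. Ahead of blocking, hold the treated set at 80°C for 15 minutes in 0.1 M Tris (pH 8.0) with 50 mM glycine. Aldehydes probably mask GFP epitopes, so expressing astrocytes can fall below threshold while neurons remain bright. Match exposures, and take thresholds from transgene-negative tissue given each treatment. If heating raises the GFP-positive share of S100β cells and the negatives stay blank, heat the whole series. Otherwise omit it. Evidence for this step is limited, so let your own comparison decide.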